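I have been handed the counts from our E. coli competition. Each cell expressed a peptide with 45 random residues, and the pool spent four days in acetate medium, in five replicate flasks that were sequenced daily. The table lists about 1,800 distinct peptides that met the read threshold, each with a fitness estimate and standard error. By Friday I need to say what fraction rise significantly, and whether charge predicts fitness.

I should cluster these sequences before counting anything. Mutation or library construction can create near-identical relatives that pass read filters and appear in every flask. One family could fill a fifth of my table, skewing estimates and overstating precision, though only checking will tell. I'll count pairwise mismatches, flanks included, and run single-linkage clustering at a cutoff where membership is stable. Each family's member with the smallest standard error will represent it. My rate is significantly rising representatives divided by families, and my interval and charge regression will use one representative per family too.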